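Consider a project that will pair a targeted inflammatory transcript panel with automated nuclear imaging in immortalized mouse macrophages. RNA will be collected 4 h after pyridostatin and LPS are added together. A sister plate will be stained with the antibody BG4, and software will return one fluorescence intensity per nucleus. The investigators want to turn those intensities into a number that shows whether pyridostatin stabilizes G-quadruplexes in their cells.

Begin with what produces an intensity. It combines background with antibody bound to accessible G-quadruplexes at fixation, so a drug effect must be measured as a difference between matched samples. Write the mean intensities as V for vehicle, P for pyridostatin, L for LPS and B for both. Two differences are available:

Resting effect = P − V.

Stimulated effect = B − L.

Duplicating the RNA conditions uses the second as a test of ligand activity, which assumes that LPS leaves the response intact. That assumption is false in at least one immortalized mouse macrophage line. There, P exceeds V, L matches V, and B is also essentially at V. The stimulated effect is thus about zero for an active ligand, under the very treatment that nearly eliminates secretion of many cytokines. Since LPS alone does not shift the stain, that control gives no warning. Only the ligand-alone sample distinguishes this pattern from an inactive compound.

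The procedure follows from that requirement.

1. Establish a dose that is tolerated with LPS. Start at 25 µM, since higher doses are toxic to that line with 200 ng/ml LPS.
2. Treat all four groups for 4 h with matched solvent, then stain and image them identically.
3. Calculate both differences in each of three independent experiments, treating experiments as the replicates.
4. Require a reproducibly positive resting effect. Without one, investigate the compound, dose and staining.
5. If the stimulated effect is also positive, report it directly beside the RNA data.
6. If only the resting effect is positive, report both and restrict the stabilization claim to unstimulated cells. P − V contains no measurement of co-treated cells, so it cannot show that G-quadruplexes drove their transcript changes.

For this project, put all four groups on the sister plate and designate P − V as the test of ligand activity.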